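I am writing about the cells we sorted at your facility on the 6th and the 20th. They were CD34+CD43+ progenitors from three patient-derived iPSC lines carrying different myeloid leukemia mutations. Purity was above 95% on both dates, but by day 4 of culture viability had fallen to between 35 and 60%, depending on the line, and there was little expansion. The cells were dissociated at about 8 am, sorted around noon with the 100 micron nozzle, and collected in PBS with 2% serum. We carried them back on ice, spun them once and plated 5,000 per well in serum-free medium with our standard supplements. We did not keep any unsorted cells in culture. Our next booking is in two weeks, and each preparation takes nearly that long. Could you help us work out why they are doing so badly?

Our best guess is cumulative stress from the four-hour wait, sorting and collection in PBS, possibly compounded by sparse plating. The culture medium or the lines themselves could also be responsible, which we cannot distinguish without unsorted controls. The 100 micron nozzle is normally suitable.

Please start your next preparation now, including a healthy control line if possible. Dissociate gently within an hour or so of sorting, keep the cells cold, and include DNase and a viability dye. Collect into complete medium with cytokines, spin at 300 g for five to eight minutes, and plate 10,000 to 20,000 cells in 100 microliters in round-bottom 96-well plates. Use fresh cytokines, typically SCF, TPO and FLT3 ligand at 50 ng/mL and IL-3 at 10 ng/mL.

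Alongside these, plate unsorted cells both immediately and after a four-hour hold, plus sorted cells at your original density. Check counts and Annexin V within the CD43+ population on days 1 and 4.

Poor survival after the hold implicates the wait, while losses confined to sparse wells implicate density. If only sorted cells die, try magnetic CD34 enrichment of the floating fraction. If everything declines, look at the medium and harvest day, but if only the patient lines do, it may be their biology. If a line that still lags carries a KRAS mutation, IL-3 may put it at a disadvantage. This does not hold everywhere, so compare it with the control with and without IL-3 before changing your medium. Any spare cells would let you test the unsorted conditions before your booking.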